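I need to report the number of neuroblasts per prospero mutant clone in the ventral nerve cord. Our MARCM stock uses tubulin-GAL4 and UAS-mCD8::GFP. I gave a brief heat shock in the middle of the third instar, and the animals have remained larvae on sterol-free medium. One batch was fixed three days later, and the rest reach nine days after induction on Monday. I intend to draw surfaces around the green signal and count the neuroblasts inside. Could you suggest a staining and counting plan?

Draw your surfaces from a Miranda stain, and look at GFP only after counting. By nine days, neuroblasts induced this late will probably be quiescent-like, and many will be Miranda-positive but no longer green. GFP surfaces would trim some clones and could miss others entirely.

1. Label both batches for Miranda, GFP, DNA and phospho-histone H3, then scan entire cords.
2. Count every cell in each connected group of excess Miranda-positive cells, including those with nuclear staining.
3. Omit normal neuroblasts by their isolated, stereotyped positions in age- and diet-matched controls. Size is unreliable. Give results both including and excluding uncertain cells.
4. For each batch separately, divide green group members by all members. One minus that ratio is the share your original plan would miss.
5. Look for rare mitoses and cytoplasmic extensions as support for quiescence.

Equating a group with a clone requires sparse induction and still lacks confirmation by lineage tracing. Verify that larvae without heat shock have no groups and that GFP and Miranda counts match in your early batch.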